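Anyone studying spinal injury would assume that mice with shorter strides are weaker. Yet the group that walks worse can swim faster, probably because greater pain makes those mice guard their steps. A score with two contributors can rank groups by the wrong one.

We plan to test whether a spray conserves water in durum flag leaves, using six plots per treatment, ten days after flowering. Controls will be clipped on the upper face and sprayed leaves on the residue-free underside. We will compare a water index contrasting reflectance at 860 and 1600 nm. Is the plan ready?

Something besides treatment separates these groups, and if it feeds the score, it will pass for a treatment effect.

- Stride length corresponds to the index.
- Strength corresponds to leaf water.
- Pain corresponds to the face scanned.

Here a useless spray could appear to work. Wheat undersides return more near-infrared light and less at 1600 nm, so they read wetter. This probably reflects structure or composition, as the strongest water bands suggest the opposite.

Revise the plan. Unlike pain, face is easily equalised, so scan undersides in both groups. Scan both faces of the controls to measure each index's bias, or use model-fitted water thickness, which has no detectable face bias on unsprayed leaves.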